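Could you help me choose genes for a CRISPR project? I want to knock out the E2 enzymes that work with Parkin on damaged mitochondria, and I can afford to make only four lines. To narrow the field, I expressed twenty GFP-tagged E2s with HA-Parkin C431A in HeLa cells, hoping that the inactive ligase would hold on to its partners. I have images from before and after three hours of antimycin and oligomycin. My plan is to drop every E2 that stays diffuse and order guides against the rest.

Hold the order, because that filter could discard your best candidates. HA-Parkin C431A is itself recruited poorly in cells without endogenous Parkin. It cannot deposit the ubiquitin that PINK1 phosphorylates to create more docking sites. In addition, E2 binding is so brief that a real partner tagged with GFP can remain diffuse.

The most important change is to use self-associating tags. Even dimeric GST lets inactive Parkin accumulate on existing phospho-ubiquitin, and putting oligomeric tags on both proteins can trap their interaction.

1. Make Ash-Parkin C431A. Ash oligomerizes, and the mutation prevents ubiquitin transfer. Confirm that this fusion moves to depolarized mitochondria and that adding A320R, which disrupts phospho-ubiquitin binding, stops it. Do check this yourself, as the evidence rests on overexpression in one cell line.
2. Move your E2s into a tetrameric Azami-Green vector. Leave their catalytic cysteines intact, because the ubiquitin they carry stabilizes binding. Delete any membrane anchors so that the fusions do not deform organelles.
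3. Coexpress each with the Ash construct, and image untreated and depolarized cells. Some E2 fusions are nuclear or form puncta at baseline, so a single treated image can mislead.
4. For every cell, calculate green intensity overlapping a mitochondrial marker divided by total green intensity. Shortlist the E2s for which depolarization raises this fraction.
5. Run unfused Azami-Green and the binding-defective UBE2L3 F63R in parallel. Their fractions should not rise appreciably.
6. Verify that each shortlisted E2 can be loaded with ubiquitin. Then test it with active Parkin on isolated damaged mitochondria, using tenfold enzyme dilutions to separate efficient partners from weak ones.

Choose your four genes from the E2s that both bind and support ubiquitination. Foci alone are insufficient grounds for a knockout, since some recruited E2s do little in the biochemical assay.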